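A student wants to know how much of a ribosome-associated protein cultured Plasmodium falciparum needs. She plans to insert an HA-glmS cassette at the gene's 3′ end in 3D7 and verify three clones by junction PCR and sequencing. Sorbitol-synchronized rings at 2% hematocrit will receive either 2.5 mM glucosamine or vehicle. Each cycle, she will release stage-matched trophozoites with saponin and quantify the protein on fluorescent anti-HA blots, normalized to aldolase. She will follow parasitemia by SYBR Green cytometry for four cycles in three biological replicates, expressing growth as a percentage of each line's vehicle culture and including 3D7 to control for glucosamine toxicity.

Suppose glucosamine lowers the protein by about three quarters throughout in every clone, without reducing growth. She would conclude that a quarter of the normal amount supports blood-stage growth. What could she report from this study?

Several of the usual worries about a knockdown without a phenotype are well covered here. The 3D7 culture controls for glucosamine toxicity, and blots in every cycle show that depletion persists. Four cycles should dilute inherited protein and ribosomes many times over, making a delayed collapse unlikely. Stage matching limits developmental differences in abundance, and aldolase is a reasonable reference when growth is unchanged.

The weak point is the word "normal". Her blots compare treated and untreated parasites that both carry the HA-glmS cassette. Inserting it alters the protein's C terminus and the transcript's 3′ untranslated region, which can change message stability, translation or protein turnover. The ribozyme may also cleave somewhat without added glucosamine. All three clones would share these effects, sequencing would look correct, and 3D7 gives no anti-HA signal for comparison. Purely as an illustration, if tagging halved expression, the remaining quarter would be an eighth of the native amount. If tagging doubled it, the remainder would be half, and her claim would overstate the parasite's tolerance. Shifts of that order are plausible, and they matter because her question is quantitative.

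The growth calculation has a similar gap. Setting each line's vehicle culture to 100% hides any fitness cost of the insertion, so an already slow clone could appear unaffected. Her existing cytometry data can settle that if she compares multiplication per cycle directly with 3D7.

I would have her report that lowering the tagged protein by about three quarters, relative to untreated tagged parasites, caused no detectable growth reduction over four cycles in culture. I am confident in that reading, but equating it with a quarter of normal carries a real risk of being wrong. Before making that claim, she should measure the protein against stage-matched 3D7 by a method independent of the tag, such as targeted mass spectrometry, and compare the unnormalized growth rates. The resulting amount would be sufficient for growth, although the minimum could be lower.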